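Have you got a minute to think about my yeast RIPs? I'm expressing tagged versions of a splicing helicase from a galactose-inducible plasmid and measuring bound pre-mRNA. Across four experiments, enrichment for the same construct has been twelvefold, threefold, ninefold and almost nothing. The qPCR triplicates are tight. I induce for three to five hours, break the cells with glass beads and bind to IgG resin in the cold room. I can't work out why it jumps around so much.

I'd suspect the induction first. Three to five hours in galactose can give very different helicase levels, and excess protein competes for limited spliceosomes and resin. Pregrow in raffinose, induce at an OD600 of about 0.5 and fix the time.

Next comes lysis, since bead beating warms samples and lets these transient complexes turn over. Use 30-second bursts with rests on ice, and keep binding and wash times identical. Tight triplicates only vouch for the qPCR.

Blot any saved inputs and eluates, and recalculate tagged and control IPs separately as percent input, because a wobbling background alone could explain this. Variable bait in the inputs implicates induction, while steady bait with variable RNA implicates handling. If it persists, use the native promoter and crosslink with formaldehyde.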